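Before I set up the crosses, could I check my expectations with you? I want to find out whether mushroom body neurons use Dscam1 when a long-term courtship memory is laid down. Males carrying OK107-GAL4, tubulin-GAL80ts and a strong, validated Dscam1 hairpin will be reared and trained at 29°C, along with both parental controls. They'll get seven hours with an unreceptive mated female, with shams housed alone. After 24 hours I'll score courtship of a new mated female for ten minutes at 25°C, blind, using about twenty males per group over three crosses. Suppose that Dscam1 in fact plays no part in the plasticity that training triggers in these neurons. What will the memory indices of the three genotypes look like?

On the face of it, if Dscam1 plays no part in the plasticity, all three genotypes should suppress courtship after training and have similar memory indices.

But that assumes they all start with a working mushroom body, and you're rearing them at 29°C. GAL80ts is inactive at that temperature, and OK107 drives expression in the developing mushroom bodies, so the hairpin will be on while the axons are growing. Dscam1 is what lets sister branches recognise and avoid one another, sending them into separate lobes. A strong knockdown should leave many males with missing, thin or misdirected lobes, and long-term courtship memory depends on that circuitry. Testing at 25°C won't rebuild it. The parental controls share the heat but develop normally, and even normal sham courtship wouldn't show that the memory circuit is intact.

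To ask your question, I'd rear everyone at 18–19°C, shift adults to 29°C about three days before training, and check the lobes with anti-FasII staining. Under your supposition, that version should give three similar indices.

As planned, though, I'd expect both parental lines to remember and the knockdown to show much weaker memory, perhaps none, with trained males courting nearly as much as shams. It would look like a requirement for Dscam1 in memory formation, but the cause would be faulty development.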